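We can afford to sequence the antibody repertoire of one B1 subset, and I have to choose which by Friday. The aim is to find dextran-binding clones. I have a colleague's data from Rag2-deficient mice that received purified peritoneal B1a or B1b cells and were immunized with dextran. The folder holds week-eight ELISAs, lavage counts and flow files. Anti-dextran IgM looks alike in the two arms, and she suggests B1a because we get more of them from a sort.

Before choosing, I need separate B1a and B1b counts for every recipient at week eight. Mice given B1a cells can finish with plenty of B1b cells, whether by losing CD5 or by outgrowth of a few contaminants, whereas B1b grafts tend to stay as sorted. Matching titers could thus come from CD5-negative cells in both arms, and we would spend the budget on the wrong population. Dividing by all B cells would not expose that.

I will gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells and only then divide them by CD5. Each count is live lavage cells times that subset's fraction of live cells. Next come plots of anti-dextran IgM against each count and their sum, with Spearman correlations overall and within arms.

If titers follow B1b numbers in both arms better than they follow the sum, I will provisionally recommend B1b. If the sum does equally well, engraftment may explain them, and I will propose sequencing both less deeply. Support for this drift is slim and reports conflict, so our flow files must show whether it happened here.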